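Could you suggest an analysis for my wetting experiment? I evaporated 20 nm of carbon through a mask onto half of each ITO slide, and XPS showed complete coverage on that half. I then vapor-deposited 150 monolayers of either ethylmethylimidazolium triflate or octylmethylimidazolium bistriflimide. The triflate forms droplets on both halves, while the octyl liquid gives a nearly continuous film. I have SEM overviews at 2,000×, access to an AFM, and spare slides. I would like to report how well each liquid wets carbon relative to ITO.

A quick fit of those droplets could give you a "carbon" angle that partly belongs to ITO. These liquids can displace or lift the coating, and your XPS only shows that it was complete beforehand. Expect openings by about 100 monolayers with a short-chain triflate and about 200 with bistriflimides. You would probably understate carbon's wettability, by an unknown amount, on every replicate. Here is what I would do.

1. Reimage before measuring. Go to 20,000–100,000× and look between the triflate droplets for ITO grains, pulled-back carbon, and tiny droplets among the big ones. Inspect the octyl film too, because its pinholes can hold nanodroplets on ITO.

2. Scan doubtful spots by AFM for steps of about 20 nm. Indium returning in XPS would back this up, but liquid may screen it, so a negative result does not clear a sample.

3. Deposit 25, 50, 100, 150, and 200 monolayers of each liquid and inspect them likewise. Calculate each monolayer thickness as h = [M/(N_A ρ)]^(1/3), using molar mass, Avogadro's constant, and density. You should get roughly 0.7–0.8 nm. Keep undosed carbon and ITO for reference.

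4. Put a separate bare slide in each run. Liquid can creep under the carbon at your mask boundary, and droplets on the neighboring ITO can be enlarged. Exclude that zone along with all damaged patches.

5. Compare at one dose that the coating survives with both liquids. I would try 50 monolayers, but the limits rest mainly on qualitative SEM, so trust your own images. Angles from damaged slides should be called apparent angles on an altered surface and kept out of adhesion calculations.

6. Read the series as a whole. The triflate may look continuous at low dose and bead up later, possibly on a wetting layer, so droplets need not mean poor affinity. Measure roughness as well, since coating can add a couple of nanometers.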